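When does leaving something out fail to create a shortage? Consider a bacterial screen for mutants sensitive to manganese scarcity. Restore every other metal to the stripped medium, and a sensitive mutant can grow normally. Iron rescues it, possibly because many enzymes accept either metal.

Or consider rhinoceros stem cells, steered toward germ cells by two rounds of the growth factor BMP4. Some do best with none in the second round, possibly because the first provides enough. In both cases, the need may already be met by another route.

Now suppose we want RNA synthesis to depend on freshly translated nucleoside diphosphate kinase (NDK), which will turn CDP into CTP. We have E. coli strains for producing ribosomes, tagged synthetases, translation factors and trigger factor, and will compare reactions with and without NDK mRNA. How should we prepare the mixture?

Again we are withholding an input that could arrive another way and flatten our comparison. The mRNA corresponds to manganese or the second dose, while host NDK in our preparations is the alternative supply. The control will read high, making the gene seem unimportant.

Unlike iron, this supply appears on no ingredient list. You have to know that trigger factor can keep high NDK activity through stringent repurification. It is dispensable, so omit it along with purified NDK. Give the remaining proteins two stringent affinity passes, wash the ribosomes with salt and detergent, and expect some loss of translation yield.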